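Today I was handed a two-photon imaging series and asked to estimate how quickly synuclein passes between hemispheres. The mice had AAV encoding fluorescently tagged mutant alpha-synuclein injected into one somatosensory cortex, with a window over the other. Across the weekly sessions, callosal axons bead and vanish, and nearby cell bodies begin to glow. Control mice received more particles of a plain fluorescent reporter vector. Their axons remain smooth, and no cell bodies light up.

A quick estimate would count every newly glowing cell as a recipient of synuclein, when all of them might be making it. Those vanishing axons could be shedding AAV into their neighbors. I have to rank that as a leading explanation, and it predicts the same order of events in the movies.

Can I lean on the controls? No, because their axons never fell apart. Extra particles in healthy fibers tell me nothing about what dying fibers let out.

I will request mice given a second-color reporter vector plus the damaging synuclein dose, and reporter-only mice with equal total particles. Capsid, promoter and imaging schedule must match. If reporter reaches cell bodies only where axons degenerate, I will call the spread nonspecific. If only synuclein arrives, and I can detect faint reporter, transfer looks more plausible.

Vector shedding is not directly established, and fluorescence cannot exclude leaked reporter protein. I therefore want endpoint in situ hybridization for transgene RNA and a vector genome assay on isolated target neurons. For now, I can report only when cells became fluorescent.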